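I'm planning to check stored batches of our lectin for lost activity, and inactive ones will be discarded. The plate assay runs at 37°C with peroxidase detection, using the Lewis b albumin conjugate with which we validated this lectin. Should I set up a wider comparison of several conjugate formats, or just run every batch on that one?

Best answer: You will be acting on negatives from an artificial target, and targets removed from their usual context can go unrecognised. Some nanobodies, for instance, miss a histone unless its partner is alongside it. Likewise, a glycan may bind on albumin and look negative on polyacrylamide, possibly through poor access, which is why new specificity screens need both carriers, 4°C and natural material.

That error requires a presentation that doesn't suit the protein, and your validation establishes that this one does. Use the single conjugate. Coat at about 10 µg/ml, subtract the albumin-only signal, and titrate each batch beside a good reference at 37°C. If the reference works, a flat curve means lost activity.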